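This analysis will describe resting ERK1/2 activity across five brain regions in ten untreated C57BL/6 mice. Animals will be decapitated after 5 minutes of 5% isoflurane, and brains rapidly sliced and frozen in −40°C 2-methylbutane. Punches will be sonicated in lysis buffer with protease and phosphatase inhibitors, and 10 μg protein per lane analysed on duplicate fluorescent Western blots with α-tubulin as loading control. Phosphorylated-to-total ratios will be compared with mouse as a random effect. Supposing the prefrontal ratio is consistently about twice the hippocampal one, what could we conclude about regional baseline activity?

If this result turned out to be wrong despite even tubulin, matching duplicates and agreement across ten mice, I would look for something that happened to every animal before lysis. The blot reports phosphorylation at the moment the tissue froze, and the inhibitors only preserve that state.

The strongest candidate is five minutes of 5% isoflurane. ERK phosphorylation follows synaptic activity and calcium entry, and it turns over within minutes. These mice will pass through handling, an irritating odour and induction excitement into deep anaesthesia, with suppressed cortical firing and depressed breathing and blood pressure. That is enough time and disturbance to reset the signal. A uniform proportional change would leave the regional comparison intact, but I have no reason to expect one, because regions differ in their activity, anaesthetic response and phosphatase content. If hippocampus retained 40% of its signal and prefrontal cortex 80%, equal starting values would give the whole twofold difference. Those figures are only illustrative, but changes of that size are plausible.

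The interval between decapitation and freezing adds a second concern, since ischaemic depolarisation and ATP loss also alter phosphorylation quickly. Fast handling limits this, although a fixed slicing and freezing order could still bias regions consistently. Treating mouse as a random effect removes neither problem.

I would conclude only that the phosphorylated fraction of ERK is about twice as high in prefrontal cortex after this anaesthesia and collection procedure. The resting difference could be smaller, larger or absent, and these data cannot tell me which. Before committing all ten mice, I would compare the planned method with approved decapitation of handling-habituated animals without anaesthetic, using matched, timed freezing, or ideally with focused microwave fixation, after checking antibody performance in that tissue. If the twofold difference survived, I would accept it as a baseline difference in ERK phosphorylation.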